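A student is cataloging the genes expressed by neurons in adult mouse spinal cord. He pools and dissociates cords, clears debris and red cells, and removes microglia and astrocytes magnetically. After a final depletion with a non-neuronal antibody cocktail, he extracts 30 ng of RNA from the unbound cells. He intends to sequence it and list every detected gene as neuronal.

These data come from whichever cells the magnet fails to hold, whatever their identity.

**1. Why might his list be wrong?**

Although the cocktail can reach at least 90% purity in brain, endothelial cells and oligodendrocytes sometimes escape it, and their genes would enter his catalog. He should first compare Map2 and Tubb3 by RT-qPCR with endothelial (Pecam1, Cldn5), oligodendrocyte (Olig2), other glial (Aif1, Gfap) and pericyte (Kcnj8, Rgs5) markers.

**2. What should he change if contaminants remain?**

For endothelium, he should include about 10 µL of CD31 MicroBeads alongside the anti-biotin beads. For oligodendrocytes, he can try anti-O4 removal before the cocktail. Results are mixed across laboratories and may not transfer to cord, so he should process a divided sample with and without CD31 beads. Each cycle gained in Ct(Cldn5) − Ct(Map2) roughly halves the relative endothelial signal.

**3. Does he have enough RNA?**

Standard libraries need around 100 ng, so he should choose a low-input method, such as 3′-end sequencing with unique molecular identifiers. Rare transcripts may still go undetected.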